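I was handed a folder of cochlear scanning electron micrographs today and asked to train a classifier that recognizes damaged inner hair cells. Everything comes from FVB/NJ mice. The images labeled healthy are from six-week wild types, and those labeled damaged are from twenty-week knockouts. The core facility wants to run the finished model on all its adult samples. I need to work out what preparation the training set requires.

Ordinarily I would trust these labels, but that could build an age detector. Normal FVB/NJ cuticular plates can widen and develop a little knob by around four months, even in mice that hear well.

First I need twenty-week wild types, imaged at matching positions and angles. They will also show whether this change, documented in just one colony, occurs here. For ambiguous shapes, I'll request transmission EM of radial sections, looking for uniform dense matrix versus interrupted or displaced plates. Wherever healthy and diseased surfaces look alike, my model should answer "uncertain."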